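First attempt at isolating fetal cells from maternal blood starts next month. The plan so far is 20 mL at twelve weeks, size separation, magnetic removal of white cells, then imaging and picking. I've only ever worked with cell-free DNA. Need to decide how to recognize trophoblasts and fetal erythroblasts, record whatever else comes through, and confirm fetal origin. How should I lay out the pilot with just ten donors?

I'd make trophoblasts the main target and erythroblasts exploratory. Expect only a few trophoblasts per 20 mL, sometimes none. Erythroblasts overlap leukocytes in size, and most will be maternal, so staining finds candidates and only genotyping confirms them.

1. Rehearse before using any donors. Spike 20 to 50 prelabeled JEG-3 cells into nonpregnant blood, and use cord blood for erythroblasts if available. Measure losses at each step, aiming for at least 50% overall recovery, and practice through to genotyping.

2. Collect into EDTA before any invasive procedure and process within four hours. Your usual cell-free DNA tubes can alter size separation. Save maternal DNA, and seek consent for a fetal reference from clinically indicated CVS or a newborn cheek swab.

3. Stain with a nuclear dye, pan-cytokeratin for trophoblasts, CD45 plus CD66b for exclusion, and CD71 or glycophorin A for erythroid cells. With a fifth channel, add epsilon globin, which is highly specific but declining by twelve weeks. Gamma globin finds more cells, including maternal ones.

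4. Save images, coordinates, diameter and intensities for every nucleated object. Classify them as trophoblast-like, erythroid, leukocyte, marker-negative, cluster or bare nucleus, and pick a few of the unknowns too. Don't assume unstained nuclei are erythroblasts. Bare nuclei sort with cells and escape depletion, so they may be your largest background class, though this needs checking in maternal blood. Score them as concanavalin A-positive and lineage-negative, with no cytoplasm in brightfield. This lectin also binds cell surfaces, so titrate it on intact cells and isolated nuclei, and apply it before fixation. Continuous CD41 staining identifies the occasional megakaryocyte. If channels are short, run these two stains during rehearsal and rely on brightfield for donors.

5. Pick candidates singly for whole-genome amplification, with two maternal leukocytes and a buffer blank per donor. Compare STR or SNP profiles with the mother's, requiring nonmaternal alleles at several loci and a profile consistent with her child. Missing alleles alone may be dropout, and Y PCR only helps with male fetuses. Genotype the operators to exclude contamination.

6. Use three donors to troubleshoot, pausing for their genotypes, then lock the protocol for the other seven. Define success beforehand, for example a confirmed fetal cell in five of those seven.

Keep and stain the discarded fractions from the first three donors. If depletion loses candidates, omit it and scan more cells. If size separation loses them, try magnetic enrichment with HLA-G and EpCAM for trophoblasts, or CD71 for erythroblasts.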